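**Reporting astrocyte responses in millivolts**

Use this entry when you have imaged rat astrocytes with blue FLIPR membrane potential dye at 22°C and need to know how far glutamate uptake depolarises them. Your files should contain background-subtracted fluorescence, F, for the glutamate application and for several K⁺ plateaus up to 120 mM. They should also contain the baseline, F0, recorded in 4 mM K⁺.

1. Fit ln(F/F0) against ln(K/4) above 10 mM, allowing an intercept. This Nernst fit avoids borrowed permeabilities, which can shrink responses.
2. Compare the slope, the dye's apparent charge magnitude, with 0.7, because the required K⁺ dominance isn't assured. Values of 1 upwards suggest underestimation.
3. Verify slopes well below 0.6 electrically before use, because weakly depolarising cells can inflate estimates twofold or more.
4. Calculate ΔV = 25.4 mV × ln(F/F0)/slope. Errors can be as small as about 10%, but evidence is sparse, so patch when precision matters.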